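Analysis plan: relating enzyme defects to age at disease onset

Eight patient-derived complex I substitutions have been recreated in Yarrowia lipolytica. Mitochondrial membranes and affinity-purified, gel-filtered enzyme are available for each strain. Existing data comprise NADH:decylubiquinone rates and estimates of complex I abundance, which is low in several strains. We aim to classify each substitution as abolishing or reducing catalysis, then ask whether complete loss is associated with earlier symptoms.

Classification will rest on new measurements with 200 µM deamino-NADH, including for purified samples. The alternative dehydrogenase NDH2 occurs in these membranes and co-purifies unpredictably, so NADH could make inactive variants appear functional. NDH2 essentially cannot oxidize the deamino form.

Each sample will be assayed with and without 1 µM piericidin A, with inhibited wild type defining background. Variants indistinguishable from that baseline will enter the onset analysis as having no detectable activity. Only rates clearly above it will be normalized to abundance, because correcting for one-quarter content would quadruple the background.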